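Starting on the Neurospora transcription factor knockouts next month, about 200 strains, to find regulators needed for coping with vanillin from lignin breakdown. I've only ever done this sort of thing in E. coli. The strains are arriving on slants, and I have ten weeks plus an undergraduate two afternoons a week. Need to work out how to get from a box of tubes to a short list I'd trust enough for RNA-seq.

I'd screen everything on agar, then retest the hits. Spend two weeks making frozen conidial stocks and testing wild type on roughly 0 to 10 mM vanillin, choosing one dose that halves growth and one milder, since some defects show at only one.

In weeks three to six, spot equal conidial numbers on Vogel's agar with vanillin or solvent alone, in duplicate, with wild type in every batch. Use sorbose medium (FGS) to keep colonies compact, and photograph daily at 30°C to separate delay from slow growth. Score each strain against its own control. Your undergraduate can pour and measure. Open tubes individually in a biosafety cabinet, since conidia drift everywhere.

Retest the best twenty three times across doses, including in your RNA-seq medium, since sorbose alters growth. Don't drop strains on microplate optical density alone: it can miss furfural sensitivity that shows on agar, and vanillin might behave similarly. Keep three to five, verifying deletions by PCR and checking the opposite mating type where available.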